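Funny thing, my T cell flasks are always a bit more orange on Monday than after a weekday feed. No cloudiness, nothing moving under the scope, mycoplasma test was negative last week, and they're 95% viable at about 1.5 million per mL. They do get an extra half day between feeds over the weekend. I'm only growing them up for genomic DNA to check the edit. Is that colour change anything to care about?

No, that's normal. The extra half day lets the cells produce more lactate and CO2, which lowers the pH slightly and turns the phenol red orange. With clear medium, 95% viability and a negative mycoplasma test, nothing suggests contamination, and it won't affect your genomic DNA or the edit.

You can harvest whenever it suits you. One to two million cells is plenty for PCR and sequencing, so about a millilitre of your culture will do. Wash once in PBS and extract, or freeze the pellet at -20°C, ideally with a spare and an unedited control for comparison. If you keep them growing and they start looking yellow by Monday, just split them a little harder on Friday.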